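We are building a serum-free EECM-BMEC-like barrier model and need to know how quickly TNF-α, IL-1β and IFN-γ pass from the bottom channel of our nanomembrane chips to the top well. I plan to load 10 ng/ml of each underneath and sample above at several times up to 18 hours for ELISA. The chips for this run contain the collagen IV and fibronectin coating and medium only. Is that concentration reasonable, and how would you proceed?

Yes, use 10 ng/ml. That dose is a concern when living EECM-BMEC-like monolayers receive the mixture overnight without serum, because they can lose cells at only 50 to 100 pg/ml each. Your chips hold just coating and medium, so there is nothing to injure. A generous input also helps keep early samples above the ELISA detection limit.

Check that the membranes are unbroken and the channels are free of bubbles. Load the mixture, avoiding pressure differences that would push liquid through the pores. Use separate replicate chips for each time point so that sampling does not disturb later readings, and keep them humidified at 37 °C.

Prepare standards in the same medium and dilute samples into each assay's range. Incubate some input solution alongside the chips to reveal any loss of signal over time. Recover both compartments to check how much protein sticks to the device.

Plot the amount of each cytokine in the top well against time. Take the transfer rate from the early, linear portion, before the channel becomes appreciably depleted.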